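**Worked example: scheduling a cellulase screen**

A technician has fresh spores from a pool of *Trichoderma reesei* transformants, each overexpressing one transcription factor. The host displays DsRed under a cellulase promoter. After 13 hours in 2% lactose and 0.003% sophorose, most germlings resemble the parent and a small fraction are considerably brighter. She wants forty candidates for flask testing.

She should sort these germlings. Several days of induction followed by protoplasting is worthwhile when a library alters glycosylation, degradation or metabolism, whose benefits probably emerge only during heavy secretion. Her library alters transcription factors, which can affect the reporter's promoter early, and the bright fraction is already visible. Germlings also fit the nozzle and avoid the losses of protoplast regeneration. She can set the gate above the identically induced parent, collect single germlings, grow forty to sporulation and confirm endoglucanase output around day five of flask induction.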